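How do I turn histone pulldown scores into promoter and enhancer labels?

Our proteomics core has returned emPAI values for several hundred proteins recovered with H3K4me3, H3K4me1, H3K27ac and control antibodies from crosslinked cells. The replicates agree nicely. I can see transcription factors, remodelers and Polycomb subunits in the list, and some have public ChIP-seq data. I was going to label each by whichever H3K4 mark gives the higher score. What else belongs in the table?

Best answer: Add a flag for every PRC1 and PRC2 subunit, and treat those calls as unreliable whatever their numbers say.

Your rule works well at active promoters because they are loaded with H3K4me3. But an antibody collects marked fragments from the entire territory a protein covers. For Polycomb, that includes broad stretches around repressed promoters with little of either mark. The two scores come out close, and PRC2 tends to edge toward H3K4me1, earning an enhancer label despite binding bivalent promoters. PRC1 may edge the other way, so the closeness is more predictable than the winner. Your nice replicates won't catch this, and neither will agreement within a complex, because the same chromatin is being sampled each time.

Here is how I would proceed.

1. Take replicate means and drop anything less than fivefold above control.
2. Assign tentative labels, using promoter for higher H3K4me3 and enhancer for higher H3K4me1, and show the H3K4me3/H3K4me1 ratio.
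3. Apply the Polycomb flag, reading its enhancer labels as possible occupancy around repressed promoters. Call other close scores ambiguous, since they don't establish dual binding.
4. For well-detected proteins (emPAI of roughly 0.1 upward), divide the H3K27ac score by the larger H3K4 score. This crudely ranks the activity of the bound regions. A low result with close scores suggests repressed promoters, though it isn't proof.
5. Bin the public ChIP-seq signals and correlate each protein with each mark. View both marks across entire bound regions and several kilobases beyond them.
6. Define "close" from the margins of the calls that prove wrong, and give accuracy for each class both including and excluding Polycomb.

Don't borrow somebody else's cutoff. Support for this pattern is limited to one mouse embryonic stem cell line and one protocol, so use the last two steps to test it in your system.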